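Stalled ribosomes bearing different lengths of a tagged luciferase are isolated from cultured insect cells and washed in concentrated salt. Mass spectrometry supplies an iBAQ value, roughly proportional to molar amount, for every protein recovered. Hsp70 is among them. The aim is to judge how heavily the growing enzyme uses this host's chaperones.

Mass spectrometry counts Hsp70 wherever it sits. Thus, its iBAQ divided by the large-subunit mean equals sC + R, where C is original chain occupancy, s is the fraction surviving washing, and R is binding elsewhere. Treating this as a floor for C assumes R is negligible.

Yet salt can strip small subunits, potentially increasing R. This is inferred from human ribosomes, so measure your own small-to-large subunit ratio. Because C should vary with length while R should not, compare constructs. Then map crosslinks. Constant occupancy with only ribosomal partners, despite an otherwise crosslinkable chain, points to R and leaves C unknown.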